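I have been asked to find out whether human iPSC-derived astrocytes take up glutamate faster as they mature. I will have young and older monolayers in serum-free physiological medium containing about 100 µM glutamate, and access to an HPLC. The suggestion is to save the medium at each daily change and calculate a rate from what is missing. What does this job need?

My calculation assumes there is still glutamate to take up when I collect. Some patient-derived glioblastoma monolayers in serum-free Plasmax get through this much in about three hours, and probably spend the remaining 21 nearly without it. Even for those cells the findings differ among labs, so I need to look at my astrocytes directly. If both ages empty the well, I would only be measuring what I had pipetted in.

I'll start with samples at 0, 1, 3 and 24 hours, at our normal density and volume, with coated cell-free wells alongside. An even decline with plenty left means the daily samples will do. A plateau or late exhaustion means I need more points around the fall.

If it goes within hours, I'll sample several times before hour three, accepting that this advice comes from use and lacks a direct comparison with endpoints. I'll fit the early linear drop while readings are well above detection, subtract background loss, multiply by volume and divide by protein. Empty samples will count as lower bounds, and I'll compare the two ages on their early rates.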